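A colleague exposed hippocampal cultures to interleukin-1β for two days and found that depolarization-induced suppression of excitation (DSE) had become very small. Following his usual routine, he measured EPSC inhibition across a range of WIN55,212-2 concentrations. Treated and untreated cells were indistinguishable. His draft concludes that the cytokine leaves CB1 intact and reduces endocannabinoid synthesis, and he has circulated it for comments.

The draft has not yet located the defect. A loss of CB1 function large enough to nearly abolish DSE can leave WIN's whole curve unchanged, including its EC50. The likely explanation is receptor reserve: a highly efficacious agonist gets by on a small share of receptors, while a partial agonist requires most of them. The first two additions below matter most.

First, he should obtain 2-AG curves from treated and control sister cultures, beginning around 0.1–10 µM and widening the range until both flatten. Controls should have an EC50 of roughly half a micromolar. Failed synthesis alone would not weaken the response to 2-AG supplied in the bath.

Second, he should test THC at about 0.01–1 µM. Stimulation should be at 0.1 Hz, as quicker pacing reduces inhibition by partial agonists. WIN should be compared at that rate too.

Third, he should calculate 100 × (1 − amplitude in drug/amplitude at baseline) and compare EC50s and maxima from logistic fits. Responses too slight to fit call for two-way ANOVA on the concentrations common to both groups.

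Fourth, any 2-AG deficit should be retested at a submaximal concentration after 1 µM JZL184. Slower DSE recovery shows that breakdown is blocked. If the deficit survives, faster degradation is unlikely.

Fifth, he should examine adenosine A1 receptors with 30 nM capadenoson as well as 10 nM cyclopentyladenosine. The full agonist alone could conceal a broader Gi/o problem.

His supply explanation gains support if all three cannabinoids behave normally. If 2-AG and THC are weakened, he should write "reduced CB1 function." Fewer receptors would be an overclaim, since simple loss ought to shift WIN too, and ligand-specific coupling could have changed. Inhibitory synapses, often richer in CB1, may be spared and require separate recordings.

This pattern has modest support and not every lab finds it, so he should test it for his cytokine before assuming either answer.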